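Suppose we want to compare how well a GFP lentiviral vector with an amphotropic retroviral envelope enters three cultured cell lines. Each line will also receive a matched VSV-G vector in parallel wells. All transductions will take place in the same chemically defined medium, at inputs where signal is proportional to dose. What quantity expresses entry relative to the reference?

Model the signal as dose × entry efficiency × a cell factor for later steps. Within one line, the matched vectors share that factor, so (test signal/test dose)/(reference signal/reference dose) gives relative entry.

An additive leaving only a fraction f of reference infectivity would multiply this ratio by 1/f. Ferret sera reportedly inhibit VSV-G lentivirus, which is why serum assays call for checking the reference first. Here the vectors meet only defined medium, so f is 1. Use the ordinary dose-adjusted ratio to VSV-G for all three lines.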